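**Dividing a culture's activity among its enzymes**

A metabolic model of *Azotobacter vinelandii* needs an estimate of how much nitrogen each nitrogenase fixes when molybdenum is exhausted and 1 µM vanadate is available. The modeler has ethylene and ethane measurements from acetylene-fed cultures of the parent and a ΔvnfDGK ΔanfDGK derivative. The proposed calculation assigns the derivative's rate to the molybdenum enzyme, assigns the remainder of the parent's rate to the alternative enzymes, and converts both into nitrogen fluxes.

This subtraction should not be used, because deleting the alternative enzymes changes the contribution of the one that remains. The mutant accumulates abundant NifDK even when the parent has little. It retains the genes for making FeV-co, which NifDK plausibly accepts, and it can match the parent's ethylene output with the same ethane fraction of about 0.6%. The difference may thus be zero even when the parent relies on vanadium nitrogenase. Assigning shares by ethane also fails, since ethane does not identify the protein.

Build the model's inputs as follows.

1. Establish that depletion was rigorous. Medium should be incubated with Mo-starved cells for an hour, centrifuged, filtered and kept in polypropylene. Strains need at least three passages with ammonium and no added Mo, followed by washing and about eight hours of derepression at OD600 0.3.
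2. Take background from cell-free blanks, and include ΔnifDK and Mo-replete cultures for comparison.
3. Check that calibration covered parent-level output in the mutant. Headspace ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. At roughly 2 nmol/min/mL per OD unit, 6 mL at OD600 0.5 gives 100 ppm in 30 mL after 20 minutes.
4. Confirm that 0.3% ethane was measurable. Use 500 µL injections on Porapak N at 60°C, although 50 µL suffices for ethylene.
5. Verify genotypes by PCR, and immunoblot each strain for NifDK, VnfK and VnfG. Let the parent's own proteins guide which enzymes its model includes.
6. Estimate the Mo-supported rate by multiplying cellular Mo, measured by ICP-MS, by 0.2 nmol ethylene/min per pmol. Aim below 0.7 pmol/mL at OD600 1.
7. Measure nitrogen flux separately, for example by ¹⁵N₂ incorporation. Matching ethylene rates do not establish matching fixation or growth.

These expectations rest on limited evidence. Any model reaction involving NifDK with FeV-co should remain provisional until tested with vanadium-free cultures and purified protein.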